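Dear Tomas,

It is tempting to count every tag in a sequencing library as an RNA end. Some are byproducts containing the primer's sequence, possibly made when the copying enzyme runs along the primer itself and jumps to another template.

Likewise, a protein made in cell lysate can pick up phosphates from the lysate's enzymes. In a later degradation assay, it reaches a protected state sooner and seems less degradable than it is.

In both, preparation adds forms nobody ordered.

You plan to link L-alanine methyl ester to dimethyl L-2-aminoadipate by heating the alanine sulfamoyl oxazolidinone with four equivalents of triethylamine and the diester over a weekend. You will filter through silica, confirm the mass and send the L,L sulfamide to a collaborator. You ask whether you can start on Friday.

Your reagent, like those enzymes, has ample opportunity for unassigned work. The base may reach your α-hydrogens as they reach primer and protein, and you would ship less L,L compound than the label claims.

The aspartate and glutamate versions can yield diastereomers under published conditions, probably through deprotonation. That rests on little evidence, and your esters need their own check, but treat twinned NMR peaks as a real prospect. Please use Friday to begin the sulfamoyl chloride instead: 3.3 equivalents of sulfuryl chloride, acetonitrile, 60 °C, 24 hours and no base. Couple on ice with triethylamine going in last, give it half an hour at room temperature, and examine the crude spectrum before sending anything.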